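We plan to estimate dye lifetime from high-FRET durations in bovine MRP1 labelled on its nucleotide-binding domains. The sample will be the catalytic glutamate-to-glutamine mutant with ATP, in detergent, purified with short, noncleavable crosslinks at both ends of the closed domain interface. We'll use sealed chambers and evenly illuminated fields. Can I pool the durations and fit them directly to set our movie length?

Pooling usually raises concern about molecules receiving different amounts of light, but your even illumination settles that.

Your analysis also assumes that an event has been prevented, which fails if one route is blocked while another stays available. Ordinarily this mutant, though unable to hydrolyse ATP effectively, opens by reversing closure after about 30 seconds, much like wild type. Those openings would make dyes seem short-lived.

That escape requires domains that are free to separate, and yours will be covalently joined. They cannot swing apart by either route, so opening won't cut your durations short.

Go ahead and pool them. Fit the survival curve as usual, treating traces that outlast the movie as censored, and set your recording length from that lifetime.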